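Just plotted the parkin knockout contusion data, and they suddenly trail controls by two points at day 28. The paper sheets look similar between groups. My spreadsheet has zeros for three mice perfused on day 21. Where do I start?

Start with those three zeros. Mice perfused on day 21 have no day 28 score, but a zero counts as complete paralysis. If they are knockouts, that could explain the whole gap: three zeros among ten mice otherwise scoring 6.5 pull the mean down by about two points.

1. Save a copy, then confirm the three animals' IDs, genotypes and perfusion dates.
2. Replace their entries after perfusion with blanks or NA, keeping their earlier scores and any real zeros from just after injury.
3. Check that no formula or import step turns blanks back into zeros, and that the means and error bars use the reduced n.
4. Replot with a line for each mouse, and compare the day 28 means with a hand calculation from the paper sheets.

If the gap survives, or those mice were controls, check every day 28 entry against the sheets, looking for shifted rows, swapped genotypes or a formula covering the wrong cells.

For the statistics, use a mixed-effects model with genotype, day and their interaction, and mouse as a random effect, since repeated-measures ANOVA would drop those three entirely. Report n at each time point, and say whether the perfusions were scheduled or for welfare, because losing the sickest mice flatters a group. A perfusion date column will help prevent a repeat.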